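An enzymologist would ordinarily assume that each reaction should be taken to completion. In making the ring-shaped peptide lactazole, however, finishing dehydration before supplying the ring-closing enzyme strips out an extra water. Prompt closure probably protects a slow-reacting site that ought to survive.

Someone powdering dried root in a magnetic cryogenic mill might similarly select the fastest setting. An intermediate rate can grind finer, possibly because the impactor then has time to travel its full distance. The mechanisms differ, but in each case the most thorough-looking treatment gives less of what is wanted.

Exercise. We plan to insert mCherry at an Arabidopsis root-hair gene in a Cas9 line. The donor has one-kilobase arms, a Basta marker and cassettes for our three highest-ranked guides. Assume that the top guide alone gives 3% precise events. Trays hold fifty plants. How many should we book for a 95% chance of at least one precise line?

Solution. The calculation would borrow a rate from a mild treatment for a stronger one, which fails if yield peaks and then falls. Three cassettes are the counterpart of exhaustive dehydration or top speed. At a responsive locus they may cut no better than one, and precise yield can drop to around 0.5% while junction positives stay abundant. A booking based on 3% could then easily produce no line.

For a precise rate p, screen about 3/p transformants. That means two trays at 3%, but twelve at 0.5%. Rebuild with the top guide alone and book two, counting only correct full-length alleles amplified from outside both arms. Not every laboratory sees this decline, so if you want the triple construct, measure its precise rate beside the single one before sizing its screen.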